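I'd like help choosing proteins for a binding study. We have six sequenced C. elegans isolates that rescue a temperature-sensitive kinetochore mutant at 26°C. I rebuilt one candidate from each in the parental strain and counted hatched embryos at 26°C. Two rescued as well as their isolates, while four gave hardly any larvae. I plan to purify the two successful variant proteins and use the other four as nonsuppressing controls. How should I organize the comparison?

Check those four controls before purifying anything, because some may be real suppressors that needed other variants in their isolates to survive 26°C. Mislabeling them could obscure a link between binding and rescue. Cool the parent by half degrees until some embryos hatch, then score the four rebuilt strains beside the parent and their isolates at each step. Move any that beat the parent into a partial suppressor group. Use a variant as a negative control only if it still fails and reverting it leaves its isolate's rescue unchanged. The two strong suppressors need no retesting.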